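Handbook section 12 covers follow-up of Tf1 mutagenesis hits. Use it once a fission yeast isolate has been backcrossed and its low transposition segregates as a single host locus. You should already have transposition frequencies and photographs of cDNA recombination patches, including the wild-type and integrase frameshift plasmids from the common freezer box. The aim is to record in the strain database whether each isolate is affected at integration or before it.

1. Add several integrase active-site mutants as your reference. This matters most, because integrase protein supports recombination without catalysis. The frameshift loses that support and sets the standard about a third too low.

2. Verify that each reference makes normal amounts of protein and cannot integrate. An unstable allele would repeat the frameshift's error.

3. Assay isolates and all controls with one reporter in liquid culture, counting recombinants per viable cell. Patches can hide severalfold losses.

4. Express frequencies as fractions of wild type, and average the active-site mutants to obtain B. Expect about two-thirds, but measure it, since that figure rests on few alleles.

5. Record each isolate's fraction R and the ratio R/B. Set a cutoff for R just below B to allow for your scatter, for example 0.60 when B is 0.67. Lower values suggest an earlier or recombination defect, even if they match the frameshift.

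6. Quantify Gag and integrase, and set aside isolates with either reduced twofold or more, because protein-poor strains can pass step 5.

7. Enter the remaining isolates as late-step candidates, since these tests cannot prove a direct role.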